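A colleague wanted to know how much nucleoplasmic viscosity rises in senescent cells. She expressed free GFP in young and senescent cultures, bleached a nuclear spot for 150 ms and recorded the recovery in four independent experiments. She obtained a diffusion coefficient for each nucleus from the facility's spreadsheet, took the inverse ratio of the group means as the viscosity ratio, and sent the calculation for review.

Recovery curves are produced by all the molecules that were bleached, and slow ones are overrepresented because they remain in the beam. A slow pool of a few percent in senescent nuclei could therefore lower the spreadsheet's coefficient and pass for higher viscosity, with fast diffusion unaltered.

Evidence for such a pool of free GFP is mixed, so she should check her own cells. She should simulate the full 150 ms bleach and the wait before imaging inside each sealed nuclear outline, match the first post-bleach profile, and normalise the output like her data. One component should be fitted first in each group. If the averaged residuals show a reproducible mismatch, she should free a slow fraction and both coefficients, retaining that model only if the mismatch disappears.

The apparent viscosity ratio, senescent over young, is then fast D(young)/fast D(senescent), with an interval from resampling experiments. Any slow fraction should be reported separately as a description of the curves, because photophysics or anomalous diffusion can look similar.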